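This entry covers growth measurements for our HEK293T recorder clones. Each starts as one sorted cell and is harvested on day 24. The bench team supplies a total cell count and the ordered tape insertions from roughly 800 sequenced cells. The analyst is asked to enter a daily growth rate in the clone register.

These data arise as dividing cells inherit and extend irreversible edits.

1. Infer topology and times jointly in SciPhy, because re-dating a frozen UPGMA topology with an editing model can more than double apparent growth.
2. Failing that, multiply UPGMA branches by 24/root height and fit a birth-death-sampling model, holding times fixed to avoid re-dating.
3. Estimate the sampling fraction, since imposing its counted value can bias growth.
4. Compare exp(24r), where r is birth minus death, with the harvest count, because evidence for this guidance is limited.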